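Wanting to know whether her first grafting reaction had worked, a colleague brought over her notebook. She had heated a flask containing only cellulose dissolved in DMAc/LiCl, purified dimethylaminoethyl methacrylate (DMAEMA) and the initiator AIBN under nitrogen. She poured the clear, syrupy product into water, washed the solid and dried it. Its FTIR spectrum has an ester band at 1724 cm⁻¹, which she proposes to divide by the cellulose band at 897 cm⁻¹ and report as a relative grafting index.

Her workup is appropriate. Direct precipitation becomes misleading when DMAEMA is polymerized with a divinyl crosslinker such as methylenebisacrylamide. Crosslinked PDMAEMA particles can then form even in a mixture that pours. Water regenerates cellulose around them, washing cannot dissolve them, and they may supply most of the ester signal. Such mixtures need dilution with DMAc/LiCl, centrifugation and filtration before they meet water.

Her flask held only cellulose, solvent, monomer and initiator. With no crosslinker, the unattached polymer consists of soluble chains, which ordinary washing is meant to remove. The clear product is consistent with that. She can carry on as usual:

1. Pour the reaction mixture into a large excess of deionized water, stirring so that the cellulose comes down in small pieces.
2. Soak the solid for about five days, replacing the water every two days, to remove DMAc, salt, monomer and free polymer. Keep the water cool, because PDMAEMA becomes less soluble on heating.
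3. Dry the product under vacuum to constant mass.
4. Record its spectrum alongside that of ungrafted cellulose regenerated from the same solvent.
5. Calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹), drawing the baselines the same way for every sample.
6. Report R as a relative grafting index, together with the washing conditions.

If her existing sample was washed and dried this thoroughly, she can use the spectrum she has. Should she doubt the washing, she can soak a portion again and see whether R holds steady.

The usual limits on interpretation remain. An ester band does not by itself prove covalent attachment, since some free chains may stay trapped, and a mass percentage would require calibration with known blends. For the relative index she wants, her approach is sound.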